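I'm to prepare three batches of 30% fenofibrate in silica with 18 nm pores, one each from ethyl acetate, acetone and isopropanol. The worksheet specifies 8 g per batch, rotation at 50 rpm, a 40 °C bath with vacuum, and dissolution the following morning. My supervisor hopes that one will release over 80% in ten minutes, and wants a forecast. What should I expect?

The solvents vary, but every batch will be concentrated at a low temperature while its solute is still making its way into the carrier. A solution kept cool has less capacity to spare as its volume falls. It probably begins depositing crystals before the pores have collected their share, and swapping one cool liquid for another need not prevent that.

So I expect some crystalline fenofibrate and slowish release from all three. The size of the penalty isn't something I can reason out, but for this system it is roughly 20 to 25 percentage points against hot evaporation, more than solvent choice tends to contribute. Three disappointing curves could easily persuade us that 30% is too much drug.

I'll propose evaporating at the atmospheric boiling point before anyone cuts the loading. Ethyl acetate is my first choice, because isopropanol leaves more crystals and powder from boiling acetone deteriorates in storage. I'll use 2.4 g of drug and 5.6 g of silica in 100 mL, and hold it at a vented 77 °C boil until it looks dry. The pump comes on only then, for half an hour below 10 mbar, followed by a residual solvent check. That is the batch I would forecast to pass 80% in ten minutes.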